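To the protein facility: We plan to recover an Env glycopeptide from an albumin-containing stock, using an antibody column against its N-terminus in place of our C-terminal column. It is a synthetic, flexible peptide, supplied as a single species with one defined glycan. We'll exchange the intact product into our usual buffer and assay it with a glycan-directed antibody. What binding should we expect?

Expect the same binding, for the following reason. Changing the capture antibody can change which members of a mixture you keep. Cell-made Env trimers carry many glycan patterns, which is probably why column choice shifts even distant epitopes in native-looking preparations. In one trimer, capture at the apex with PGT145 reduces CD4-site and V3-glycan binding.

Such sorting needs lasting differences between molecules, and yours all have the same peptide and the same glycan. The new column may recover more or less, but what it loses is identical to what it keeps. Switch columns, measure the concentration as usual, and run your normal assay.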